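To discover which proteins touch, yeast researchers build in an amino acid that bonds to its neighbours under ultraviolet light. One standard plasmid, however, carries an overlooked transfer RNA gene that reportedly cuts incorporation sharply, possibly by misreading the insertion signal. Real partners can then appear never to meet. A tool picked for one feature brings all its others along.

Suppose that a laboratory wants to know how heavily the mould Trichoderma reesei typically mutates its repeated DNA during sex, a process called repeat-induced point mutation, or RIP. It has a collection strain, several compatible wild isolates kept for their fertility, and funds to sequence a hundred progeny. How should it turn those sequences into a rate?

These isolates, like the plasmid, were selected for something other than the process being measured. The plasmid brings an extra activity, whereas the concern here is a missing one, which would make the whole species seem less mutable.

Whether these isolates lack anything needs testing, but the bread mould Neurospora crassa gives reason to ask. Its Mauriceville isolate is largely RIP-deficient, collecting roughly 5 mutations per cycle where proficient strains collect 135, even when mated to one of them.

The laboratory should therefore inspect each parent's rid gene, which is central to RIP, and trace every new mutation to its parent through nearby sequence differences. It should calculate the typical rate from genomes showing RIP's clustered C-to-T changes, across several crosses, and list deficient genomes separately.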